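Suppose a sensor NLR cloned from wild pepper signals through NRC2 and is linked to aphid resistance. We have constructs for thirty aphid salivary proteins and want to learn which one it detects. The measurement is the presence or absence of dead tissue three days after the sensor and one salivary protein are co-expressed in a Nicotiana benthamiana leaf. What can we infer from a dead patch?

Death follows when the sensor activates a helper. That can happen because it recognizes a salivary protein, or because it triggers a resident helper unprompted. A dead patch demonstrates recognition only if the second route is closed.

Since that route depends on the pairing of proteins, weakening the promoter may leave it open. Adding a pepper helper also leaves it open, because the resident helpers remain. They must be removed, which means using nrc2/3/4 plants. This also supplies the diagnosis: the sensor alone kills wild type but spares the knockout.

Removal closes the recognition route too, so a helper must be restored. Try pepper NRC2 under 35S. Donor helpers can also fire unprompted, so require silence both alone and with the sensor. An inactive helper would be equally silent, so also require death with a known compatible sensor and effector.

Now co-deliver sensor, validated helper and one salivary protein into the knockout. Count death as recognition if it disappears when you omit the salivary protein or substitute an unrelated sensor. Evidence on how often such mismatches occur is thin, so pilot each sensor.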